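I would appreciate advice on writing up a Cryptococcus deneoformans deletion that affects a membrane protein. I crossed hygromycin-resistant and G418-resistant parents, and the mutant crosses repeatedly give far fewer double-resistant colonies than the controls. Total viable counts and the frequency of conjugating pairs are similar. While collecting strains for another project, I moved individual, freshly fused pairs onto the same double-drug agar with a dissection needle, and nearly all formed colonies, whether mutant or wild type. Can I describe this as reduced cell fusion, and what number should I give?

Report it as reduced cell fusion, and give the colony frequency relative to wild type.

For each cross, divide the double-resistant count by the nonselective count after correcting both for dilution and volume. Then divide the mutant value by that of the control run alongside it. Show the independent matings with their mean and spread, keeping crosses with one mutant parent separate from those with two.

That interpretation goes wrong when cells fuse but their products fail to grow. It is a real risk in your species, where karyogamy often comes early. A parent lacking KAR5 can lower the yield three- to fourfold with cell fusion unaffected, despite the fungus being able to form dikaryons. Such a mutant needs its fusion scored under the microscope.

Your dissected pairs settle that concern. Once fused, mutant and wild-type cells establish colonies equally well on the very medium you use for counting, so outgrowth cancels from the ratio. Since pairing and viability also match, the shortfall belongs to fusion. Mention the dissections in your methods and use the counts you have.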